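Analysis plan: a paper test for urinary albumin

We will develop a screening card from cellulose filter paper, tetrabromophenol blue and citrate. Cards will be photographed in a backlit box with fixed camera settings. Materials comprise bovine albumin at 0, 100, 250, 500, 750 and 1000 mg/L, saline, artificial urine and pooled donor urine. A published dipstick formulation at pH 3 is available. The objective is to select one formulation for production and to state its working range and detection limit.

Our starting formulation will be 200 mM citrate at pH 4, with 5 mM dye dried separately. Adopting the dipstick pH untested could sacrifice half or more of the sensitivity on paper. Because support for this shift is limited and slopes drift between runs, pH 3, 4 and 5 will be calibrated together in triplicate.

The outcome will be red intensity at 15 minutes. For each formulation we will report the regression slope, linear range and detection limit, defined as 3.3 × SD(intercept)/|slope|. We will prefer the steepest response with adequate range and detection limit. A yellow blank will not be required.

Citrate will next be varied across 10, 100, 250 and 500 mM, since excess reduces sensitivity while weak buffer may shorten the range. Any large change will trigger a repeat pH comparison.

Finally, we will compare saline and urine calibrations. Urine can overpower the dried buffer and read falsely high. If it does, we will evaluate 500 mM at pH 4 and a return to pH 3, accepting a formulation only after satisfactory recovery from spiked urine.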